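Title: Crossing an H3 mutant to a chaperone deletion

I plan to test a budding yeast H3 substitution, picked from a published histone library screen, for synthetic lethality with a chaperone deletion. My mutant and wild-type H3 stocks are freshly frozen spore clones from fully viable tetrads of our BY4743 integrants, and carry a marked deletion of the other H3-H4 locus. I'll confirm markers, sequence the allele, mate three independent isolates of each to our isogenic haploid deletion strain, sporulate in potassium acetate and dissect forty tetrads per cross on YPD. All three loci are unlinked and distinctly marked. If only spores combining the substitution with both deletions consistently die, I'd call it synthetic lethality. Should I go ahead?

What could kill exactly the predicted spores without a true interaction? Histone mutants can missegregate chromosomes or become diploid, and neither markers nor sequencing the allele would reveal that. However, these stocks are freshly frozen from fully viable tetrads, leaving little time for such changes. A diploidized parent would also give a triploid cross with widespread spore death across genotypes, which would not resemble the result you require.

Reduced histone dosage is the next candidate, because a chaperone deletion might be intolerable with only one H3-H4 locus. The wild-type H3 crosses carry the same locus deletion, so they test that directly. A stray mutation is also unlikely to fool us. An unlinked one would segregate away from the substitution, a linked one would have to be shared by three independent isolates, and the chaperone parent is common to both sets of crosses.

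We can't score markers in dead spores, but with three distinctly marked, unlinked loci we can usually infer their genotypes from surviving sisters. One spore in eight should carry the full combination, giving roughly twenty per cross and sixty across the mutant isolates. The same tetrads show whether each pair of alterations is viable. This background sporulates rather poorly, but that costs us time without selectively removing one genotype from complete tetrads.

Finally, a missing colony could reflect failed germination in a genotype able to grow vegetatively. That is a limit of any tetrad test, but here it would require a defect confined to germination and to the full combination, with every other class germinating normally. Nothing stated points that way, and failed chromatin assembly during division is the more natural explanation.

I would go ahead as planned. If only that class consistently dies while its wild-type H3 counterpart grows, I am fairly confident that the risk in calling it synthetic lethality is low, on YPD and with the mutant as the sole source of H3.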